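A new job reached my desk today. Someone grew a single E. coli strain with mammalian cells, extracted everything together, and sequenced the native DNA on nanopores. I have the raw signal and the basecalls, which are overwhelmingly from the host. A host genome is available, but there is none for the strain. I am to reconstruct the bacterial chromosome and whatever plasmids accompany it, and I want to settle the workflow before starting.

Above all, I must select reads carrying Dam 6-methyladenine (6mA) before assembling. Subtracting the host leaves behind host repeats and probably low-quality reads, possibly far more of them than bacterial reads. Feeding in that whole remainder risks invented plasmids and a fragmented chromosome. Dam marks identify bacterial molecules directly, since mammals lack the enzyme. I won't use Dcm, because basecalling errors undermine its calls when there is no reference to correct them.

First I'll rerun the basecaller with the right 6mA model for this flow cell, making sure the MM and ML tags survive. An ordinary FASTQ export would probably strip them. Next I'll map to the fullest host assembly I can get, mitochondria included, and hold the mapped reads as my negative control.

Then I'll scan each read for Dam sites, which should turn up roughly every 256 bases. I'll treat probabilities over 0.8 as methylated, treat those under 0.2 as unmethylated, and ignore the rest. A read's score is the methylated share of its confident calls.

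My opening rule will be at least three calls, with at least half methylated. As that is only a starting guess, I'll overlay the host and non-host score histograms and cut in the dip below the methylated peak, admitting almost no host reads. Depth is the retained bases over the expected genome length. Any subsampling comes after that, followed by assembly.

I want to see an uncomplicated graph, a dam gene, and plasmids that are methylated and don't match host repeats. Before calling any plasmid absent, I'll search the discarded reads and arrange PCR, since short or site-poor molecules can fail my rule.

The evidence for this is narrow, and newer pores and better host references may reduce the gain. I'll check by also assembling the entire remainder and a random sample matching my selection in size. Amplified DNA, a Dam-negative strain or a second Dam-positive species would require another plan.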